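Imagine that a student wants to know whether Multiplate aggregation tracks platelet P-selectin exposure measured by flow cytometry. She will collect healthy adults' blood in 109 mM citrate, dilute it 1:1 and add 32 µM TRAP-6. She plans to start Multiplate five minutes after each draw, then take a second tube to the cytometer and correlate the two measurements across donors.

What would most people try first? They would dilute with saline containing 3 mM CaCl₂, because citrate binds calcium.

Why does that fall short here? At five minutes it gives about 20 units less TRAP aggregation than plain saline, and its 20-unit advantage applies from 30 minutes. She would be correlating P-selectin with a temporarily depressed response.

What should she do? An unavoidable five-minute run needs hirudin tubes, or citrate with plain saline and a dedicated reference range. Otherwise, she should keep calcium and schedule both assays 30 to 120 minutes after collection.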